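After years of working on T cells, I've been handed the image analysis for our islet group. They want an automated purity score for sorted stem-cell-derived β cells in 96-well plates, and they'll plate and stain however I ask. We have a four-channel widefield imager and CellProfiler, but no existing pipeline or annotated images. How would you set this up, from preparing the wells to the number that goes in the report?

I'd report the percentage of cells positive for both C-peptide and nuclear NKX6.1, since C-peptide alone also counts polyhormonal cells.

- Plate 20,000 cells per well in Matrigel-coated optical plates, in triplicate. Fix once attached, after 2 to 4 hours, in 4% PFA for 15 minutes.
- Permeabilize and block with 0.1% Triton and 5% donkey serum. Stain with DAPI, C-peptide (488), glucagon (555) and NKX6.1 (647). Include unsorted, undifferentiated, secondary-only and single-stain controls.
- If they sort by CD26 depletion and CD49a capture, put somatostatin in 555 and move glucagon to spare wells, because δ cells can follow β cells through that sort. This varies between labs, so check by reporting the somatostatin-positive, C-peptide-negative percentage too.
- Image about 16 fields at 20× with fixed, unsaturated exposures, aiming for at least 2,000 cells per well.
- In CellProfiler, correct illumination, segment nuclei with IdentifyPrimaryObjects, and exclude debris, pyknotic nuclei and unresolved clumps. Measure NKX6.1 in the nucleus and hormones in a 2 µm surrounding ring.
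- Export intensities and gate as you would for flow, starting at the 99.5th percentile of each plate's stained undifferentiated cells and checking against the unsorted population.

Divide cells positive for C-peptide and NKX6.1 but negative in 555 by all accepted nuclei. Report the mean and SD across wells, with cell counts and the fraction excluded.

You don't need training annotations, but before locking the pipeline, hand-score 300 cells and compare three preparations with flow. If nuclei keep merging, plate more sparsely or use pretrained Cellpose, because discarding clumps can undercount β cells.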